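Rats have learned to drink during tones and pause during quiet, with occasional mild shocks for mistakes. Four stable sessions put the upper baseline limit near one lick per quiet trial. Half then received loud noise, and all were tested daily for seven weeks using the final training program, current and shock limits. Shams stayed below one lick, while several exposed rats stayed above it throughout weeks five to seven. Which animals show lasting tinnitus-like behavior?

Most people would compare each rat with the baseline cutoff, and that is right here. Roughly, quiet licking equals baseline licking, plus licking from lost suppression, plus licking prompted by a phantom sound. The second term grows when shock is withdrawn after exposure, carrying even shams past the cutoff. These rats kept their training shocks, however, and the steady shams confirm that this term is negligible. An excess over baseline therefore estimates the third term. Apply the cutoff as planned, and classify the consistently elevated rats as showing lasting tinnitus-like behavior.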